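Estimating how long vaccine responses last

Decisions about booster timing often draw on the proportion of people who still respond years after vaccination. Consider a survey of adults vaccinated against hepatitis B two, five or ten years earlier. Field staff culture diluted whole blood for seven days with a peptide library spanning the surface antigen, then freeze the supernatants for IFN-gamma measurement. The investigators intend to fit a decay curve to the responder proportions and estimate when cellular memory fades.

Such a curve may mistake lost stimulus for lost memory. Short peptides probably degrade during a week in blood, so people with responsive T cells can test negative. Curve fitting cannot recover those responses.

Generate the data with low-endotoxin recombinant surface antigen at 5 µg/mL in 1:10 blood instead. Reserve the library for isolated mononuclear cells or overnight tests, remembering that short tests favor circulating effectors.

Support for this advice is preliminary and inconsistent across laboratories. Before surveying, compare both formats overnight and at day seven in known responders and unexposed people, looking for peptide responses that appear only overnight.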